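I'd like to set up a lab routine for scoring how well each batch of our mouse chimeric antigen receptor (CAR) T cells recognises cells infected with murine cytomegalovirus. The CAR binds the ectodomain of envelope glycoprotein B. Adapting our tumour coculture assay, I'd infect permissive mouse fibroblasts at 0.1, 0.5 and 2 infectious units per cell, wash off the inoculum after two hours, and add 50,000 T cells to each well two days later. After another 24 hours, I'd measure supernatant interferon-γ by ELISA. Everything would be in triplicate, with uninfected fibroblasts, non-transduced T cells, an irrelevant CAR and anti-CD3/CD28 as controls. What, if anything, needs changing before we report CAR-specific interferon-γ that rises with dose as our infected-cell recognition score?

The ELISA gives me the interferon-γ accumulated between 48 and 72 hours after infection. That depends on the T cells, but also on how much glycoprotein B they meet in that window and what is carrying it.

Virus-induced cytokines or recognition through native receptors could raise the signal, but the non-transduced and irrelevant CAR cells cover those. Tonic signalling should show on uninfected fibroblasts. Viral downregulation of MHC won't hide targets from a CAR, and although glycoprotein B is a late protein, two days is ample for expression.

Two days is also ample for something else, though. My doses should initially infect about 10%, 39% and 86% of cells, but murine cytomegalovirus completes a round in roughly 24 to 30 hours in permissive fibroblasts. Washing at two hours does nothing to stop progeny spreading. By the time I add T cells, the low-dose wells could be largely infected, while the high-dose cells will be rounding and may die during coculture. The tumour assay assumes that the targets I set up are the targets the T cells meet, and here that fails. A good batch could give a flat or even falling curve with every control behaving properly.

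Would a rising curve at least be safe to interpret? Not entirely, because the wells also hold two days of virions and debris bearing glycoprotein B. These could cross-link the CAR or compete for it, and any stimulation would be both CAR-specific and related to inoculum. Changing the medium would reduce that, but wouldn't restore my dose series.

Blocking viral DNA synthesis would stop spread but also suppress the late antigen I need. It is better to set the dose when the T cells go in. Secondary infections would then have little time to produce new surface antigen.

So I'll change the dosing before adopting the score. I'll infect one culture at 2 units per cell, harvest and wash it at about 24 to 36 hours, and mix graded numbers of viable cells with uninfected fibroblasts at a constant total. I'll stain each target preparation for surface glycoprotein B and score against the number of positive cells. During set-up, I'll also test cell-free medium from the washed targets, to see whether released material contributes appreciably.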